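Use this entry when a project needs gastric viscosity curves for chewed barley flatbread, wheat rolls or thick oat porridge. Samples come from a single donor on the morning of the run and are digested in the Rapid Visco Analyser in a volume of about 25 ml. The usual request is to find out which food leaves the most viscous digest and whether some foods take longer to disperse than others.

1. Fix three plastic baffles (1 × 1 × 50 mm) vertically inside the cup, 120° apart, leaving about 1 mm of clearance. Without them, the bolus can be swept around whole and the reading poorly represents the digest.
2. Use the standard paddle, because cutting it down probably weakens breakup.
3. Run a pilot, since these settings have had little testing. Confirm that the baffles withstand warm acid and the paddle spins freely without carrying a lump.
4. Reject the first three boluses so that chewing and salivation settle.
5. Weigh out 3.1 g divided by the bolus dry matter fraction, add water to 25% solids, and dilute 1:1 with gastric fluid containing pepsin and acid for pH 3. This equalises solids across foods.
6. Run randomised triplicates for 120 minutes at 37 °C and 120 rpm. Record every second to capture brief events.
7. Report final baselines as comparative values, because baffles alter the calibrated geometry.
8. Note when spikes stop. They probably come from fragments catching, so they track disintegration qualitatively.
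9. Neutralise with bicarbonate and wet-sieve that day on meshes from 3 to 0.25 mm to verify breakdown independently.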